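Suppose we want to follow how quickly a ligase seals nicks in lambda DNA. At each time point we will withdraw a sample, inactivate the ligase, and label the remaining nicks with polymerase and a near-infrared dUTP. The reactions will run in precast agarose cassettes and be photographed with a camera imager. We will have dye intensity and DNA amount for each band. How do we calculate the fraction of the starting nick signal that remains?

A band's fluorescence includes everything that glows at that position, and labeled dUTP stocks can contain impurities that run with DNA. This is known from limited work with CF680R and some Atto680 batches on 1% agarose-TBE, so these cassettes need their own test.

Write the fluorescence per unit of DNA as S = I + B, where I is incorporation and B is background. With equal background across lanes, the obvious ratio is S(t)/S(0) = (I(t) + B)/(I(0) + B). This lies closer to one than I(t)/I(0), so sealing looks less complete than it is.

Omitting polymerase sets I to zero. Hence, for each dye batch, an unpurified reaction with DNA, the usual dye and no polymerase measures B. Run it beside the faintest time point.

If B is negligible there, load directly. Otherwise, pass all stopped reactions and a polymerase-free control through P30 spin columns, as you should routinely with CF680R. If that control still glows, try another batch or dye. Once it is negligible, normalize each band to its DNA to account for losses, and report S(t)/S(0).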